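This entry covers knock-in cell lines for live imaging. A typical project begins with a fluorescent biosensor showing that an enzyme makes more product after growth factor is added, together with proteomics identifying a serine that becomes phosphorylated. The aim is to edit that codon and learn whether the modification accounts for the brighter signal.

Most people would edit straight to alanine, but an inactivated enzyme also gives a flat trace.

1. Make alanine and glutamine lines, because resemblance to serine guarantees nothing. At phospholipase D1 Ser-505, admittedly an isolated example, glutamine preserves the basal activity that alanine reportedly abolishes.
2. Measure resting activity at matched expression without normalizing traces to baseline, which would conceal damage.
3. Calculate (mutant − knockout)/(wild type − knockout), so that background is excluded.
4. Before adding growth factor, choose a line scoring near one within replicate error, because only a working enzyme can reveal lost regulation.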